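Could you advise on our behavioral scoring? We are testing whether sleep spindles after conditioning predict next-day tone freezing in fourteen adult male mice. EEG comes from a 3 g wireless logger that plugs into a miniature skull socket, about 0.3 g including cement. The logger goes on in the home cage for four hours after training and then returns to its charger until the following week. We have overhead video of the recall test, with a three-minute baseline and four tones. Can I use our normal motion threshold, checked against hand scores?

Your logger is on its charger during recall, so the mice are tested wearing only a tiny socket. That decides the matter. A transmitter and battery worn during testing can lead a mouse to lower or tilt its head until the chamber supports the weight. Rest and freezing then look alike even to an experienced scorer, and one may need lighter equipment or separate animals for behavior. Your mice shed that load the previous day, so use your normal procedure.

1. Have someone blind to the spindle results score clips covering baseline and tones from several mice, defining freezing as no movement except breathing.
2. Adjust the motion threshold to match those scores, keeping your lab's usual minimum bout length.
3. Confirm the match on clips you did not use for adjustment, then apply the same settings to every video.
4. Calculate percent freezing for the baseline and each tone, checking that it starts low and rises with the cue.
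5. Relate each animal's mean tone freezing to its spindle measure, treating the mouse as the unit of analysis.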